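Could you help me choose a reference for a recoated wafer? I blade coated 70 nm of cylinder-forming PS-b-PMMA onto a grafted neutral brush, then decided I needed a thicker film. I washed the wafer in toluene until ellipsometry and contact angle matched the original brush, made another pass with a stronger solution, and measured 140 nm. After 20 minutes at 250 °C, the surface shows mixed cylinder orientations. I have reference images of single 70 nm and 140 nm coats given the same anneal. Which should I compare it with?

Use the 140 nm reference, and interpret your sample as an ordinary film of that thickness.

The number of passes can matter when a new coat lands on a surviving layer of block copolymer. The two layers then apparently order before their boundary heals, and the orientation they select can persist through annealing. Your toluene wash took the wafer back to its brush. All 140 nm arrived in one pass, so there was no boundary between coats. The unchanged contact angle also suggests that the brush is still neutral.

Image several well-separated areas of the wafer at the magnification used for the reference. Check the local thickness at each, since blade coating can leave gradients. Estimate the area covered by dots, which indicate standing cylinders at the surface, and by stripes, which indicate lying ones. Compare those fractions with the 140 nm images, and add a cross-section if you need the orientation at depth. If the samples disagree, check the usual causes, such as actual hotplate temperature and drying conditions.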